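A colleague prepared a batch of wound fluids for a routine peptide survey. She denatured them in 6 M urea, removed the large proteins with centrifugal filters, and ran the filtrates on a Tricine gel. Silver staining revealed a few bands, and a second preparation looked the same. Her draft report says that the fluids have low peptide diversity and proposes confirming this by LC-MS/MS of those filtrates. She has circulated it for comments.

The conclusion needs a new extraction first. Urea by itself lets too few wound fluid peptides reach the filtrate, and repeating the preparation repeats the loss. LC-MS/MS would inherit the same shortfall, so it cannot provide independent confirmation.

She should process one fluid three ways: with urea only, with urea plus 0.05% RapiGest, and with urea plus 0.1% trifluoroacetic acid. These are final concentrations, and the additives must go in before filtration. Each tube needs 100 µL of fluid and 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Following half an hour at room temperature, she should filter through prerinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes, then pool with a 100 µL buffer wash.

A fuller gel pattern from either additive would identify extraction as the constraint. The size of the gain is not well established, so she should measure it by counting unique peptides and use the best buffer for the batch. Until then, the report can say only that urea alone recovered few visible bands.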